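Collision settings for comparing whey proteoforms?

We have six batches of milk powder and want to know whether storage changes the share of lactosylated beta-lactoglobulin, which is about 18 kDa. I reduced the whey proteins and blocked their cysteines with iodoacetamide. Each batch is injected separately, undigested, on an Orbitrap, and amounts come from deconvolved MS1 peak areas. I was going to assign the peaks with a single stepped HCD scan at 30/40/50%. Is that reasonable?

That is a sensible starting method. Whole proteins need an extra, harsher scan when their amounts are read from iodoTMT reporters, because energies that produce good sequence coverage release those ions poorly. That is the reason for pairing 25% CID with 80% HCD in tagged experiments.

Your amounts come from MS1 areas, and iodoacetamide merely caps the cysteines. With no reporter to release, fragmentation only has to tell you which proteoform each peak is. Go ahead with stepped HCD, integrate the modified and unmodified forms, and compare their proportions across batches.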